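Many processes give their best output under moderate drive, and pushing further brings disorder or loss. I have two examples from today's reading.

Tissue engineers make vessel networks tumour-like by feeding them medium in which tumour cells have grown. Raising its share from one-third to two-thirds strengthens the tumour markers, but leaves misshapen networks that fluid may not cross. The cells are probably overstimulated.

Microbiologists rank bifidobacteria by how densely they grow on a sugar from human milk. Density can climb with concentration and then drop, so the standard rich recipe makes a strong grower seem ordinary. That decline is unexplained.

I see no common mechanism, but in both, the loss only becomes apparent on trying much less and measuring the final outcome.

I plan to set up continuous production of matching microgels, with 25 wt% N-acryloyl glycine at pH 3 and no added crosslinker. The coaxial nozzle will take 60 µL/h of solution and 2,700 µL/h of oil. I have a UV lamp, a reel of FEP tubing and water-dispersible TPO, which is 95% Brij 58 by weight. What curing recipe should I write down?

My instinct is to be generous with the powder, as those workers are with medium or sugar. Good conversion would then reassure me, much as the tumour markers do, while the structure I need was being lost. At only 0.1 wt%, this powder can give small, badly mismatched particles, probably because its surfactant lowers interfacial tension and encourages a jet. The analogies understate how far to retreat, though. Their doses need cutting two- or threefold, whereas the loading known to work here is a hundredfold lower, with the threshold between unknown.

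I'll write down 0.001 wt%: 10 mg of powder in 10 g of water, then 10 mg of that per gram of solution. The cure will rest on 25 wt% monomer and about 20 minutes of UV, which 1 mL of lit tubing covers. I'll look for a coefficient of variation below 10% in 100 particles, check conversion by FTIR, and unreel more tubing if the cure falls short.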